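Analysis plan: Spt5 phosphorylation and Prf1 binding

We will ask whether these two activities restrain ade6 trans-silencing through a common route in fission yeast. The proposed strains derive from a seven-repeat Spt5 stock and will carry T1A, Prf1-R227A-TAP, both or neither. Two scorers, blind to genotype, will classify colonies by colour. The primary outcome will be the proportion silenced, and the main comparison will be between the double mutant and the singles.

Silencing in this double mutant depends on repeat number. Seven repeats give strong synergy that disappears at the native eighteen, although the unsubstituted short array looks wild-type. We will therefore classify the seven-repeat double as a triple mutant and move the primary comparison to eighteen repeats.

A synthesized, fully substituted array will be integrated at the endogenous locus. Wild type, both singles and the double will be plated together at each length, at about 1,000 cells per genotype in each of four replicates. Wild-type Prf1-TAP will be paired with every array allele to detect tag effects. R227A with seven unsubstituted repeats will show whether shortening suffices for synergy.

Given negligible background and single frequencies a and b, we will compare the double with a + b − ab for independence and about max(a, b) for epistasis, reporting confidence intervals. A nonsignificant difference at low frequencies will not be taken to exclude additivity.

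Pathway assignment will use the eighteen-repeat result, binding evidence and cell-separation phenotypes. Synergy confined to seven repeats will not be reported as evidence of separate pathways.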